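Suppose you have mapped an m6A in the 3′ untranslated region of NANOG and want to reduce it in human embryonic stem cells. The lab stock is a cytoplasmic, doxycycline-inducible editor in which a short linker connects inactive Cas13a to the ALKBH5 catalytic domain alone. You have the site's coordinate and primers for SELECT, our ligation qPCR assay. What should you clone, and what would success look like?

1. Clone spacers that span the methylated adenosine. Leaving it unpaired to suit ALKBH5 can give no editing with this construct, while covering it can work. This is established at a SOX2 site and indirectly supported on other transcripts, so confirm it for NANOG with the steps below.
2. Make two versions, because nobody has established the best position within the spacer. Try 28 nt complementary to −14 through +13, taking the adenosine as 0, and another against −18 through +9.
3. Set up uninduced cells, a non-targeting guide, and each spacer with the inactive H204A fusion. The last control separates catalysis from the effects of binding.
4. Give doxycycline for 48 hours, then run SELECT and measure NANOG abundance. Divide product by abundance, since a cytoplasmic editor can raise the amount of its target.
5. Expect a successful guide to increase this ratio. Do not read the percentage increase as the share of m6A removed, or assume that none remains.
6. Adopt the spacer with the clearest increase over the controls, provided H204A does not give the same change.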